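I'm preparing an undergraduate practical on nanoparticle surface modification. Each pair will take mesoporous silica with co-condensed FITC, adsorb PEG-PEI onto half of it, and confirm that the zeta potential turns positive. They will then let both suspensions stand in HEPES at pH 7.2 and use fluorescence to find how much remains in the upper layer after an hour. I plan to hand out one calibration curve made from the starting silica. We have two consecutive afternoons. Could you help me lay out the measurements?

Replace the handout curve with two curves per pair, one for their bare particles and one for their coated batch. Adsorbed PEG-PEI makes this silica roughly 5 to 20 times dimmer in your buffer. On the starting material's curve, a coated suspension that had not settled at all would appear to have lost most of its particles. Pairs should not share coated curves either, since dimming can differ severalfold at the same polymer loading.

On the first afternoon, have the students do the following.

1. Prepare each formulation at 1 mg/ml in 25 mM HEPES, pH 7.2. Excite at 488 nm and record peak emission to compare brightness.
2. Reserve some of each well-mixed starting suspension, and serially dilute it in the settling buffer to make standards. Include a buffer blank.
3. Run the settling experiment and collect the upper layers.
4. Wearing gloves and goggles, add 100 µl of 10 M NaOH to 900 µl of every sample, standard and blank, giving 1 M.
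5. Rock the tubes overnight to dissolve the silica.

On the second afternoon, they should read everything together at 490 nm excitation and 520 nm emission. They then fit a line for each formulation, using the concentrations before NaOH was added, and calculate concentration as (signal − blank)/slope. Both lines are still needed, as digestion has not been shown to make bare and coated signals equal.

For the discussion, ask them to predict the brightness before they measure it. Some may reason that a positive surface should raise the local pH and brighten fluorescein, so the fall will surprise them. Proton trapping by PEI, quenching by amines and dye loss during coating are all possible explanations.

Have each pair finish by reporting the percentage of each formulation still suspended, calculated from its own curve.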